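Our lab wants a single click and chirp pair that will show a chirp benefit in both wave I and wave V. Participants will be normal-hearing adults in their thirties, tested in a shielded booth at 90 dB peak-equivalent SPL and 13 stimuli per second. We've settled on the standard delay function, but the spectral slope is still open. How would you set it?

Best answer: Setting the slope means deciding how much weight to give an input that acts in more than one place. Timing it to suit its main destination can make it mistimed elsewhere, and the heavier that input is, the more the mistiming can cost.

Low frequencies are meant for the apex, where travel delays are longest, so boosting them looks attractive. At your level they also stimulate the base, and the chirp gets them there before the high frequencies. With a pink slope, you could lose the wave-I benefit entirely and decide that chirps can't improve that wave.

Keep the spectrum white. Besides synchronizing regions, an intense chirp lowers what the base contributes, probably because its two drives no longer act together. Expect the highest band to give up around 5% with white and around 35% with pink, while the band below 0.5 kHz gains about 40% with either. Pink therefore yields less benefit for both waves, and especially for wave I.

Build the click and chirp from the same magnitude spectrum, with equal energy. Those percentages are tentative, so pilot both stimuli in quiet and with matched maskers highpassed at 0.5, 1, 2, 4 and 8 kHz. Subtract neighbouring conditions and compare aligned amplitudes band by band. You should see small basal losses, a substantial broadband gain in wave V, and a smaller one in wave I.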